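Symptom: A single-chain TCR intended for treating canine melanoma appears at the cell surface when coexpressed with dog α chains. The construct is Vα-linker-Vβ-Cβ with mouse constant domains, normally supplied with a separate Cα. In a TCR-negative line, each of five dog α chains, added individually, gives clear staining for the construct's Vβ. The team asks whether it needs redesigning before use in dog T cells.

Likely cause: An α chain with nothing else to bind will usually escort this format to the surface. Engineered dog T cells will also contain β and the supplied Cα, so these wells probably overstate the trouble.

Action: Repeat with a full-length, nonparental dog β that your Vβ reagent does not recognize. A severalfold drop would be unsurprising. Then include Cα and check that multimer binding stays strong, as Vβ now also counts correct assemblies.

Next, disable recognition with a CDR3α point mutation, verifying that the mutant still expresses with Cα. Add intact parental α, with and without the competitors. Returning multimer binding means the incoming Vα has displaced the tethered one, the event that could generate new specificities.

Redesign only if mispairing outlasts competition, starting with a disulfide from Vα to the linker's C-terminal end.

Limits: This approach rests on little evidence and may not transfer to dogs. Check it in primary dog T cells, comparing mutant plus parental α with mutant plus Cα.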